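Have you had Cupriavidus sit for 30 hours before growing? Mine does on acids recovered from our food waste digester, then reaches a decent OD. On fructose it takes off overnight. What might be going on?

That lag is a familiar pattern for Cupriavidus on volatile fatty acids, and the likeliest cause is too much acid at the start, especially propionate and butyrate. A fructose-grown inoculum also needs time to adapt. Less likely is ammonia or salt carried over from the digester.

Try 1 to 2 g/L total acids, well buffered at pH 7 to 7.2, with a 5 to 10% inoculum actively growing on those acids. Feed more as they disappear, and watch the pH, which climbs as the salts are consumed.

To separate the causes, run your usual and quarter strength feed beside matching pure acids. If dilution helps both, it's acid toxicity. If all lag, it's adaptation. If only the digester feed lags, suspect carryover and clean it up by distilling after acidification.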